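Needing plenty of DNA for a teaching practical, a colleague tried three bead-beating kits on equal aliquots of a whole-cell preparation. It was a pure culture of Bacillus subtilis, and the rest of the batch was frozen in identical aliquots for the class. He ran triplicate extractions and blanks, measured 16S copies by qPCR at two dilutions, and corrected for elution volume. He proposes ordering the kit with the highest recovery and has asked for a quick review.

His comparison supports that way of choosing. Abundant Bacillus DNA would deserve a second look if he were grading kits on how closely a mixed whole-cell standard matched its label. Such products can have distortions of their own, and ATCC's 20-strain mix can overstate Bacillus severalfold across otherwise good methods. In that setting, an independent mock is needed to help separate the product's behavior from the kit's.

His tubes contain a single organism from the very batch the students will use. There are no stated proportions to miss, and any peculiarity of these cells is part of the job the kit must do. A second supplier's standard would not improve the decision.

He should go ahead with the ordinary yield calculation, multiplying copies per microliter by the dilution factor and the elution volume, then averaging the triplicates. The two dilutions should agree after correction, and the blanks should be negligible. Provided the leading kit's advantage exceeds the variation among replicates, he can order it. Otherwise, he can take the cheapest or simplest of the tied kits.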